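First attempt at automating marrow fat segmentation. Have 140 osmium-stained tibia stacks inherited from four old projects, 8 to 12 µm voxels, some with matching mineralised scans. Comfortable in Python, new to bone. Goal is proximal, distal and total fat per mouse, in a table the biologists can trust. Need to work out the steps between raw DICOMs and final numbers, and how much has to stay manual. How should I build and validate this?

I'd build a threshold-based pipeline with manually confirmed landmarks. Osmium is bright enough that you shouldn't need machine learning, and most of the work is making four projects comparable.

1. Make a manifest of mouse, side, project, scanner, voltage, voxel size, staining batch, storage time and shipping. Load with SimpleITK, checking slice order, spacing and intensity rescaling.
2. Agree on regions with the biologists. Usually proximal runs from the growth plate to the tibia-fibula junction, distal continues to the ankle end, and the proximal epiphysis is separate. Define whether total includes it.
3. Find the long axis by PCA and click the landmarks in napari, allowing a few minutes per bone. Save the coordinates.
4. While there, scroll the cross-sections blind to group, with contrast showing the faint bone wall, and label each bone intact or ruptured. The proximal wall can split and lose marrow, possibly after long storage or flying, so the bone looks lean despite normal distal staining. Sparse staining or narrow vascular canals alone don't count.
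5. Mask out fat outside the bone, which also stains. Where mineralised scans exist, segment the marrow cavity and register it rigidly, checking for distortion from decalcification. Elsewhere, interpolate hand-drawn outlines.
6. Apply a light Gaussian filter, with sigma around 10 µm, and one fixed threshold per acquisition protocol. Avoid per-bone Otsu, which invents fat in nearly empty bones.
7. Count voxels on the native grid and convert to mm³. Report absolute volume, adding fat fraction only where marrow volume is reliable.

Tune on about 12 bones, freeze the settings, then test on 20 others spanning all projects and fat levels. Have two blinded people measure those independently, and compare using Bland-Altman plots for volume and Dice on sampled slices. Aim to match them about as well as they match each other. Also shift thresholds by 10% either way to see whether conclusions hold.

Keep a manual review of every bone's overlay, looking for broken ends, external fat and unstained cores. Export one row per mouse with the three volumes, project, threshold and QC flags, recording truncated regions as missing. Count any ruptures per group and leave those bones out of proximal and total results, keeping undamaged distal values if they resemble those of comparable intact bones. Compare groups within projects, since staining differences can mimic biology.

If outlining proves too slow, train nnU-Net on your corrected masks.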